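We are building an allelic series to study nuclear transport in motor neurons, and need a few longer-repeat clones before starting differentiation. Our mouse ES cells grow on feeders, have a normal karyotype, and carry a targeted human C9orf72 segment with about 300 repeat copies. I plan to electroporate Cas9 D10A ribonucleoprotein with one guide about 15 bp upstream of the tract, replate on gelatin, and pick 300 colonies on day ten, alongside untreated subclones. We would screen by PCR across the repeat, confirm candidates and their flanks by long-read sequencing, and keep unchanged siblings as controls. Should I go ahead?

A nick that close to the tract is a reasonable way to provoke length changes, because replication or repair can misalign the repeats, although laboratories differ on whether nicking produces expansions. I would expect contractions and unchanged clones as well as expansions. I cannot predict the yield, but you need only a few from 300 colonies. The ribonucleoprotein decays within days, so continued nicking is unlikely, and your sequencing should expose any flanking deletion or insertion posing as a repeat change.

The main risk is that an expanded allele gets made and then lost at the screen. At 300 copies, the tract is already about 1.8 kb of pure GC, and longer versions will amplify less well. A large expansion could give an empty lane, while a colony that became mixed after plating could show only its shorter allele. Carried-over feeders should not supply a competing band, since they lack the human segment. Modest expansions should still be visible if your PCR handles the parental allele comfortably, so this is more likely to narrow your series than to defeat it.

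The cells themselves could also change. Ten days on gelatin may let some colonies from a feeder-grown line differentiate, but that is usually visible at picking and tolerable with LIF. Less visibly, cloning can fix a chromosome gain, which would then accompany one repeat length through every differentiation and could look like a transport phenotype. The parental karyotype does not exclude this, and unchanged siblings control for the handling without sharing each clone's accidents.

Yes, go ahead. Keep colonies that give blank or smeared lanes despite good DNA, and include them with your candidates in long-read sequencing of unamplified DNA, so that PCR does not decide which lengths you see. Then karyotype the few expanded clones and siblings you choose before committing them to differentiation.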